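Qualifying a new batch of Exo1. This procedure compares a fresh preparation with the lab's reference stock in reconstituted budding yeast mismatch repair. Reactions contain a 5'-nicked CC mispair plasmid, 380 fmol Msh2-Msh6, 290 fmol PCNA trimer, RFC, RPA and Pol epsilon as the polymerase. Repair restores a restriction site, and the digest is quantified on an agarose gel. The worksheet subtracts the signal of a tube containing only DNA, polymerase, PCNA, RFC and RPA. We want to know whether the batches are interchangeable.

Use the worksheet's subtraction as written. A polymerase-only blank misleads when abundant Pol delta restores the site by strand displacement, because a slight excess of Msh2-Msh6 over PCNA nearly eliminates that signal from the other tubes. This procedure uses Pol epsilon, which does not displace strands. There is no displacement background to suppress, so the ratio of Msh2-Msh6 to PCNA gives no reason to change the blank.

1. Prepare one master mix of DNA, Pol epsilon, PCNA, RFC and RPA. Sharing the mix keeps differences in these components from being mistaken for differences between Exo1 batches.
2. Set aside the blank and the usual omission controls, one lacking Exo1 and one lacking Msh2-Msh6. These show whether the signal depends on both proteins. Expect the blank and the tube lacking Exo1 to be similarly low.
3. Add Msh2-Msh6 to the remaining tubes, followed by matching dilution series of the two Exo1 batches. Keep the volume of storage buffer equal, since salt and glycerol can affect activity.
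4. Incubate all tubes for the same time, stop them together, and digest the recovered DNA to completion. Include a plasmid with an intact site, because incomplete digestion would look like poor repair.
5. Check that both product fragments have the expected sizes. Calculate the repaired fraction as their combined intensity divided by the total intensity of the product and unrepaired bands, using an unsaturated image.
6. Subtract the blank from each reaction. It accounts for any substrate that was already cuttable, which contributes equally to every tube.
7. Compare the batches where yield still rises with dose, since a plateau can hide a weaker preparation. Repeat with independent dilutions, and accept the new batch if it agrees with the reference within the assay's normal variation.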